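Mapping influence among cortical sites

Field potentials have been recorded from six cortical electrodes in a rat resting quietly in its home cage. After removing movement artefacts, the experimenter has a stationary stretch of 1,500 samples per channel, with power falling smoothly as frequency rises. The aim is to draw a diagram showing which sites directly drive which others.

Estimate the network twice, with one linear and one nonlinear measure, before interpreting any arrow. A few nonlinear couplings can make an autoregressive analysis invent links across the whole diagram. The model probably recruits other electrodes as proxies for inputs it cannot represent. Phase shuffling destroys those proxy relationships too, so false links pass surrogate testing.

For the linear estimate, fit a multivariate autoregressive model, choosing its order by the Bayesian information criterion. With coefficient matrices A_m and sampling rate fs, form A(f) = I − Σ_m A_m exp(−2πifm/fs). Partial directed coherence (PDC) from j to i is |A_ij(f)|²/Σ_k|A_kj(f)|². Test each link against at least 100 phase-randomised surrogates.

For the nonlinear estimate, use partial mutual information on mixed embedding (PMIME), allowing lags that cover every plausible delay. For each target, repeatedly select the lagged variable adding most conditional mutual information about its future, using nearest-neighbour estimates, until the gain is insignificant. With I now denoting mutual information, score each driver as I(future; its selected lags | other selected lags)/I(future; all selected lags). Nonzero scores are links.

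Now compare densities and edges. If PDC is much denser and disagrees strongly, suspect nonlinearity and distrust its entire network, including parts that look linear. Prefer PMIME for nonlinear or chaotic dynamics.

Disagreement is not proof, however, because PMIME can fail when coupling is confined to frequency bands. PDC handles linear, band-limited coupling relatively well, although slow links may be missed. Report coupling that is both nonlinear and band-limited as unresolved.

The evidence is limited, varies between laboratories and supplies no density threshold, and real networks can be dense. Check your choice by simulating known networks with your recording's length and spectra, using linear, quadratic and band-limited couplings. Tally every possible edge over about 100 realisations. Absent edges should appear at roughly your significance level or less.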